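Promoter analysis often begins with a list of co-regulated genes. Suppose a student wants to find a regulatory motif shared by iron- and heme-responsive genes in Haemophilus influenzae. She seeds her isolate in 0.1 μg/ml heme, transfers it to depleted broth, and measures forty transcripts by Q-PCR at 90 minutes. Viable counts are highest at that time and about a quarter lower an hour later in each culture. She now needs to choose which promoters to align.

The gene list must be secured first. Heme reserves probably run low before plating reveals it, so RNA can be too erratic for Q-PCR even at peak counts. The modest later decline therefore puts her 90-minute ranking in doubt, along with any motif drawn from it. She should repeat the experiment with about 2 μg/ml heme in the seed culture, a starting value that needs testing for each isolate. Promoters can be chosen once viability holds well beyond harvest and independent cultures agree in both total RNA and target transcript yields.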